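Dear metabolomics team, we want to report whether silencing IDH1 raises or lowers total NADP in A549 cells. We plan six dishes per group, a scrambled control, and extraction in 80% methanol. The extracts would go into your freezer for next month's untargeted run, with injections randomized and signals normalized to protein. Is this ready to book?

Thank you for the details. Your plan leaves reactive molecules together for weeks, and a mixture that hasn't been stabilized can keep changing, even in the cold. Particles of peptide and messenger RNA, for instance, can become gentler on cells after weeks of refrigeration, probably because less peptide remains free. Nothing has been added, yet the preparation behaves differently.

In your tubes, NADP+ and NADPH probably decay and interconvert. Silencing an enzyme can alter the extract's chemistry, so the two groups may lose different amounts, and randomizing won't correct that. We can't predict which group would suffer more.

Book the run as a survey, but don't report a direction from it alone, because untargeted profiling can show a rise when the pool has fallen. See whether nicotinamide riboside and pentose phosphate intermediates fit the apparent change, then grow five fresh dishes per group. Remove the medium and immediately add cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. After three minutes on ice, neutralize with 9 µL of 15% ammonium bicarbonate per 100 µL and spin cold. We'll quantify both forms that day by targeted LC-MS against fresh standards. Include spare dishes from both groups so that we can check spike recovery.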